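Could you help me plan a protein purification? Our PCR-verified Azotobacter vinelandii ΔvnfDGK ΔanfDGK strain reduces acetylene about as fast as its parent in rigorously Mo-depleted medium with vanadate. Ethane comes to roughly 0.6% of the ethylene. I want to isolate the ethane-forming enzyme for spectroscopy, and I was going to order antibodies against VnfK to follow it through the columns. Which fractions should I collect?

Such signals can arise when this mutant accumulates NifDK while still making vanadium cofactor. NifDK plausibly binds that FeV-co, giving parental ethylene and ethane output without alternative nitrogenase proteins. Tracking VnfK would mean chasing a deleted protein.

Make NifDK your target. Confirm its abundance by immunoblot, then purify it anaerobically from the same growth conditions, collecting fractions that contain it. Assay them with added Fe protein, ATP and reductant, and measure their V and Mo. Include a vanadium-free culture before committing to spectroscopy, because the cofactor assignment is still an inference.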